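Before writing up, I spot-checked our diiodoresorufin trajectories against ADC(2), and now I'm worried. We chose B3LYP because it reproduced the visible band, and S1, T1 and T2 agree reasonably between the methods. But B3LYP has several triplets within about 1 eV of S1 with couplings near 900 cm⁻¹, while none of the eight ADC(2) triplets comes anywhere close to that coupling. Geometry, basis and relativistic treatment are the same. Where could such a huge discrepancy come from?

Most likely those triplets are excitations from iodine's in-plane lone pairs into π*, which B3LYP places too low because of their charge transfer character. Matching the visible band doesn't test them. Couplings near 900 cm⁻¹ are plausible for such states. ADC(2) probably has them too, above your eighth root.

At one geometry, request 20 to 30 ADC(2) triplets and match states by natural transition orbitals, also looking for C–I σ* character. CAM-B3LYP is a cheaper cross-check. If the large couplings reappear higher up, the discrepancy is in the energies. If matched states still couple very differently, compare the spin–orbit operators.

Your rate could be much too fast even if those triplets are barely populated, since they can mediate crossing. If they move up substantially, rerun a subset with a functional that reproduces their ADC(2) positions before reporting a lifetime or mechanism. Try a range-separated functional, M06-2X or Tamm–Dancoff BHLYP, even if the visible band fits worse, and keep enough roots to include those states at their higher energies.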